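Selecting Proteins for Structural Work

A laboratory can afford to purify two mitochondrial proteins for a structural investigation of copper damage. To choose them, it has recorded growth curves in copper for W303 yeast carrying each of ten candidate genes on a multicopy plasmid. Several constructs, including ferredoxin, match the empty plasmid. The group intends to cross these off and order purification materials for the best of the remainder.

This shortlist could omit the real target. W303 has functional Hap1, a respiratory gene regulator, and may have enough spare capacity to make added protein redundant. Ferredoxin overexpression protects Hap1-defective BY4741 against copper, but not W303 or BY4741 with HAP1 restored. Before ordering, repeat the curves in BY4741 and compare ln(2)/doubling time with empty vector. Alternatively, test weakened alleles in W303 at a barely inhibitory dose. Avoid antioxidant-deficient hosts, which can abolish or invert protection. The evidence covers only one protein and one metal, so compare both backgrounds for the other candidates.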